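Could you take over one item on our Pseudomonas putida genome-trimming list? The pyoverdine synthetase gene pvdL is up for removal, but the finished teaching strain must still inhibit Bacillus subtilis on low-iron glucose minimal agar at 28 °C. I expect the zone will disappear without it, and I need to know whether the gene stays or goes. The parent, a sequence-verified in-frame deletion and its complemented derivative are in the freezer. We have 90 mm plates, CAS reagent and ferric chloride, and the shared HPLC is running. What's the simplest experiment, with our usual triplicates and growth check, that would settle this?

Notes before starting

What I owe them is a keep-or-remove decision, so the question is whether the deletion still makes a zone students can see. Without PvdL there is no pyoverdine chromophore precursor, and iron withholding is a plausible cause of the inhibition. But P. putida also oxidises glucose to gluconic acid, and ten or twenty millimolar sugar could acidify weakly buffered agar locally. A zone might therefore survive. Would that mislead me? No, because the requirement is inhibition on this medium, whatever causes it. I just need the actual teaching recipe.

The deletion might also grow poorly on low iron and lose its zone simply through having fewer cells. That would muddy a claim about mechanism, but the strain would fail in class either way. Our usual growth check will show it, and the complemented derivative will tie any loss to pvdL. Ferric chloride rescue, CAS and HPLC would help explain the result, yet I can't think of an outcome from them that changes the gene's fate.

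Could neighbouring spots interfere? A molecule of roughly a kilodalton spreads about one to one and a half centimetres through agar in two days. Three spots in a triangle on a 90 mm plate can sit four centimetres apart, so little pyoverdine should reach the mutant. Sharing a plate also gives all three the same lawn and the same trace iron, and the parent will show whether that batch of agar supports inhibition at all.

I'll spot equal densities of parent, deletion and complement on B. subtilis lawns, using three low-iron glucose plates from independent cultures at 28 °C, with the usual growth check. At the normal class reading time I'll measure clearing from the colony edge. If the deletion keeps an obvious zone on all three, pvdL goes. If its zone vanishes or becomes too faint to teach with while parent and complement inhibit, it stays. I think staying is likelier, and I'm confident these plates can decide it.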